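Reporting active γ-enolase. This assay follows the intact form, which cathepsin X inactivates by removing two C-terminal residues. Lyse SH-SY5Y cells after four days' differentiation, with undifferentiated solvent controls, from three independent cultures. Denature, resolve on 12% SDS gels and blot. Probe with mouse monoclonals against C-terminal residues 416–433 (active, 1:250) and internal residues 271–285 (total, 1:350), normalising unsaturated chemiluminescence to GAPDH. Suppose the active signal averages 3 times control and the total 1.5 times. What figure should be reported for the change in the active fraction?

I need intact protein relative to total, so I divide the two fold changes: 3 divided by 1.5 is 2. GAPDH cancels if both signals share the same loading reference, so a shift in GAPDH during differentiation would not alter that ratio.

My main hesitation is whether an antibody against eighteen residues notices the loss of only two. The gel will not separate the forms, so the discrimination rests on the antibody. But if it bound both equally, it would be another total antibody, and both signals should rise by about 1.5 times. They do not, and with denatured protein and unsaturated detection, a change in the intact share is the natural explanation. Partial binding to cleaved protein remains possible, but that would pull the ratio towards one, understating the increase without creating it.

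I would report an approximately twofold increase in the active, meaning C-terminally intact, fraction relative to solvent controls, calculating the ratio within each culture and giving the spread across the three. This is a relative change, since signals from two different antibodies do not give the absolute percentage that is intact.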